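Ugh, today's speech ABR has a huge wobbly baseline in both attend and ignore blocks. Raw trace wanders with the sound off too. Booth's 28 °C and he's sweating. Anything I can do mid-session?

Yes, pause and cool him down. This is almost certainly sweat, which produces slow skin potentials and loosens electrodes, and the wander in silence shows that it isn't coming from your stimulus.

1. Open the booth, turn up the ventilation and run a fan for about ten minutes, aiming for 20 to 22 °C. Offer cold water, a layer off and a cool pack on the neck. Switch off lamps and spare equipment, and unplug the fan before recording.

2. Check the electrodes, including the ground. Dry the skin, then clean, lightly abrade, regel and retape any that have loosened. For passive electrodes, aim for under 5 kΩ and within about 2 kΩ of each other.

3. Record a minute of silence while he sits still. Smooth swings over several seconds suggest remaining sweat. Sudden jumps suggest a bad contact, so replace that electrode. If the wobble follows his breathing, support his head and secure the leads.

4. Check that the raw signal isn't clipping. If it is, reduce the gain or raise the hardware high-pass if you can, and note the change for both conditions.

5. View a copy high-passed at 30 Hz. Sweat drift lies mostly below 1 Hz, so if that looks normal and nothing is clipping, carry on even with some wander.

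The blocks you already have are probably usable. High-pass the continuous data before epoching or deconvolution, using the same filter throughout, then drop clipped stretches and downweight noisy ones. Any slow cortical responses you planned to analyse will have suffered more than the ABR.

When you restart, alternate attend and ignore blocks so that cooling down doesn't masquerade as an attention effect, and mark the break in your log. If he is still dripping after 15 minutes, use shorter blocks with the door open between them. Rebook if the clipping persists, and stop if he feels unwell. Next time, cool the booth beforehand and leave it open during setup.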